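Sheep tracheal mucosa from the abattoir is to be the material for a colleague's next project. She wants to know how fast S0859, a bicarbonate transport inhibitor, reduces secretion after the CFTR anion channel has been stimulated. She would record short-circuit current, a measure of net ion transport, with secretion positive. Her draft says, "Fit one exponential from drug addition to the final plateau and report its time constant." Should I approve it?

First have her record S0859 and solvent responses in CFTR-blocked tissue, and time any brief rise. In human bronchial cultures, S0859 raises current before lowering it, and mouse trachea also shows a transient. If sheep tissue does likewise, her fit would blend opposing responses.

With matching controls and no rise in unblocked tissue, she can fit after mixing. Otherwise, she should try fitting after the transient. Subtracting the blocked trace is an option only if it regains baseline, since a lasting drop is real inhibition. Approve reporting the time constant if a later start preserves it, and plateau inhibition if not.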